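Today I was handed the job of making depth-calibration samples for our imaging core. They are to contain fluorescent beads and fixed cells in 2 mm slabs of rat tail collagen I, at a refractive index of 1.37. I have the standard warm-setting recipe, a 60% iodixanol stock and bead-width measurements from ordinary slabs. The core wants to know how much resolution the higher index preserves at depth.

Bead-width measurements come from scanning beads that a network holds still, and here that network forms when warmed collagen assembles into fibrils. That makes me wary of just substituting iodixanol stock for the recipe's water. Using index ≈ 1.335 + 0.0016 × percent, I need about 22% w/v, whereas 3% can already suppress assembly until it is removed. I could end up measuring moving beads.

So I will make the slabs normally, wait 30–60 minutes at 37°C, and see that they hold before they meet any iodixanol. Then I will bathe them in isotonic 22% solution, renewed two or three times, for an estimated four hours at this thickness. After checking the bath by refractometer, I will store and scan them in it.

The evidence for inhibition is sparse and comes from bovine collagen, so it covers neither my rat tail stock nor soaking. I will first tilt-test plain, soaked and premixed blanks, since transparency cannot tell me which are solid. The soaked blank must also survive as long as the core intends to use each slab.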